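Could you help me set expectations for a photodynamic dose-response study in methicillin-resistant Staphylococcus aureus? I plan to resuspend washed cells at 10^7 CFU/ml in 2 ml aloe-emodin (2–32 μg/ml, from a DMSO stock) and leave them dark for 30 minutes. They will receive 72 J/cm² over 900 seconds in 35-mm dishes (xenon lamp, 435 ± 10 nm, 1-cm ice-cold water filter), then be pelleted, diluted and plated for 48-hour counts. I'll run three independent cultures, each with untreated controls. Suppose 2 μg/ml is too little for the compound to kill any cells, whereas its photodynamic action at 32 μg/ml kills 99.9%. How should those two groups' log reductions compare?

Your final number depends on about 2 × 10^7 cells passing through the dish, lamp and centrifuge, so consider where they could be lost other than to aloe-emodin.

During illumination, blue light can kill S. aureus through its own porphyrins, which would appear in both groups relative to dark controls. However, 435 nm lies well off their main absorption peak near 405 nm, so I would roughly expect no more than a few tenths of a log at 72 J/cm². Heating should be modest, since infrared is filtered and the shallow suspension transmits much of the blue light.

Afterwards, some cells will stay on the plastic or be lost from the tiny pellet. Identically handled controls largely cancel this, and even an extra twofold loss adds only 0.3 log. Some compound will travel with the pellet, but dilution and dark incubation make continued killing unlikely.

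Expect about zero log reduction at 2 μg/ml and about 3 logs at 32 μg/ml, leaving roughly 10^7 and 10^4 CFU/ml, both readily countable. A light-only dish with matched DMSO would identify any small shared background, which should leave the gap near 3 logs.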